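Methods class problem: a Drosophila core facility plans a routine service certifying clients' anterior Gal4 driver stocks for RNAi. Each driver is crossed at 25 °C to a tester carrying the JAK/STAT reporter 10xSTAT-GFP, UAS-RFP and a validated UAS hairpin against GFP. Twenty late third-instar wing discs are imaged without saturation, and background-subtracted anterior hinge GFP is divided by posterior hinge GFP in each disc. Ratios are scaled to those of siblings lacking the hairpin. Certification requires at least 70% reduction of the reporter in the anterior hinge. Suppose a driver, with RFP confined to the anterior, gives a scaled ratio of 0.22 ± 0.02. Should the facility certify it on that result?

We start with the arithmetic. A scaled ratio of 0.22 means a 78% reduction, and the pass mark corresponds to 0.30. Whether the 0.02 is a standard error or a standard deviation across twenty discs, the mean is comfortably on the passing side.

The ratio measures anterior knockdown provided that the posterior hinge is an undisturbed reference. With a JAK/STAT reporter we might worry about that, since Unpaired ligands travel between cells and perturbing the pathway in one compartment can affect the other. But our hairpin targets GFP. It removes the readout while leaving ligand, receptor and STAT alone, and GFP has no role in feedback. Nor do we expect the silencing itself to cross the boundary, because hairpin RNAi in fly discs is essentially cell autonomous. RFP is confined to the anterior, and even if some earlier driver activity had lowered posterior GFP, that would raise the ratio and understate the knockdown.

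Next, the anterior and posterior hinge need not have equal reporter activity to begin with. Scaling to siblings without the hairpin removes that natural asymmetry, along with any effect of the driver itself. Taking the ratio within each disc cancels much of the variation in staging and illumination, while background subtraction and unsaturated imaging keep the intensities proportional. Persistent GFP protein or RFP bleeding into the green channel would tend to leave extra anterior signal, so neither plausibly explains a false pass.

Finally, a client's own gene may be harder to silence than GFP. However, the criterion is reduction of this reporter in the anterior hinge, and that is exactly what we have measured, using a validated hairpin at a defined temperature.

The risk that this driver has passed through an artefact is small, and the facility should certify it on this result.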